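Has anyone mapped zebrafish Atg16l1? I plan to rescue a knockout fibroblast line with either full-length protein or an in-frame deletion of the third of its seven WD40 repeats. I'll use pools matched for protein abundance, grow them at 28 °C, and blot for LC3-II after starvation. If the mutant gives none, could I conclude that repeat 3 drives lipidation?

Best answer. Low expression wouldn't explain it, since you're matching abundance.

But your cut leaves part of a structure behind, and stranded pieces can impair regions that would work without them. Receptors displayed on yeast can fail because of one retained hydrophobic segment, which probably makes them aggregate. Your opened propeller might be a similar liability, making a dispensable repeat look essential.

In human cells, deleting one ATG16L1 repeat can essentially abolish canonical lipidation and block FIP200 binding despite preserving its site. Why remains unproven. Whole-domain deletion hurts less, but can delay induction by hours and reduce basal turnover. Results are mixed even in mammals, so in fish this is only a suspicion.

Check by adding a whole-domain deletion. Sample at 0, 1, 3, 6 and 12 hours with and without bafilomycin, and assay unstarved protein turnover. If lipidation returns with the larger deletion, repeat 3 isn't required for it.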